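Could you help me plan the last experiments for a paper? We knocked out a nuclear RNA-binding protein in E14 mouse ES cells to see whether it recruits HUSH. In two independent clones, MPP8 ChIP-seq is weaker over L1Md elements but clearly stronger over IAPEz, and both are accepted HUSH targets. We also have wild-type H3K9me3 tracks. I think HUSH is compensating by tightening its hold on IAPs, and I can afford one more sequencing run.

Spend that run on TASOR, because your IAP result could mean the opposite of compensation. IAPEz also attracts TRIM28, and MPP8 can accumulate at such elements while HUSH disappears from them.

First, tag endogenous TASOR in the parental line and both clones, since the antibodies are unreliable. Sequence TASOR and MPP8 ChIPs from all three with spike-ins, and include TRIM28.

Next, use the parental peaks to distinguish sites with both subunits from those with MPP8 alone. Your H3K9me3 tracks cannot make that distinction, although they are useful for subdivision. Split the sites by TRIM28 binding, and never pool L1Md with IAPEz.

Then compute log2(knockout/parental) for each subunit in each set. Compensation predicts more TASOR at IAPEz. Less TASOR means HUSH has been lost despite the extra MPP8, and I would then expect TRIM28-bound, MPP8-only sites to gain signal too.

Finally, check subunit levels and association by immunoblot and co-immunoprecipitation, and blot for LINE-1 ORF1. An intact complex with reduced TASOR binding supports a targeting defect. Any transfer of released MPP8 to TRIM28 should be presented as a hypothesis.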